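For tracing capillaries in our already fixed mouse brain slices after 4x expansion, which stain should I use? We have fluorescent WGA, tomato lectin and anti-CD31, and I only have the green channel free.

I'd use tomato lectin. It labels mouse capillaries fairly continuously, tolerates fixation well and penetrates slices more easily than an antibody. It also labels some microglia, but their fine branches are usually easy to tell from tubes.

Stain before gelation. For 50 to 100 µm slices, start with 10 µg/mL in PBS with 0.2% Triton overnight at 4 °C, and wash well. Then anchor with 0.1 mg/mL AcX overnight to help retain the lectin, and gel, digest and expand as usual. Alexa Fluor 488 is a good green dye for this, while fluorescein bleaches quickly.

Anti-CD31 is the better choice if microglia confuse the tracing, as they may in injured or inflamed brain. It is more specific for endothelium, but can be patchy after long fixation. Try about 1:100 for two days at 4 °C, followed by an Alexa Fluor 488 secondary. I'd skip WGA, which labels too much of the surrounding neuropil and can wash out because it has few lysines for AcX to anchor. That loss varies and may not apply to tomato lectin, so check by comparing total signal from the same vessels before and after expansion.

Take one slice all the way through first, checking that vessels in the middle are labeled before you gel it, because 4x expansion dilutes the signal about 64-fold. If it ends up too dim, use biotinylated tomato lectin and add green streptavidin after digestion, or switch to anti-CD31 if the lectin itself is washing out. Capillaries will be roughly 15 to 25 µm wide, so a long working distance 10x or 20x water objective is plenty.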